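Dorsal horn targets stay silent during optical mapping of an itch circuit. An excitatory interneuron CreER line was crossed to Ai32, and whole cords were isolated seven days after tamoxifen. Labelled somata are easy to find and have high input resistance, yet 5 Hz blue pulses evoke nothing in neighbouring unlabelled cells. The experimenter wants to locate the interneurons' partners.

Patching more neighbours is the usual first move, but it cannot help if the labelled cells never spike. A week after induction, expect tiny, subthreshold responses despite high resistance. Wait three weeks or more for photocurrent to build. This estimate comes from just one driver, so confirm firing in yours.

Using your mapping light, record spike success and jitter from rest at 0.1, 2 and 10 Hz. Even constitutive expression leaves some populations failing at 2 Hz, while others, under other conditions, follow 10 Hz. Search again at a rate yours sustain.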